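When two materials emit into one channel, the reading belongs to both, in proportions that depend on the wavelengths chosen. Frozen leaves illustrate this. Emission from photosystem II spreads under that of photosystem I and inflates the apparent transfer of energy between them. Detecting ever further into the red eventually makes matters worse, so the cleanest setting has to be found by scanning, and even that is not pure.

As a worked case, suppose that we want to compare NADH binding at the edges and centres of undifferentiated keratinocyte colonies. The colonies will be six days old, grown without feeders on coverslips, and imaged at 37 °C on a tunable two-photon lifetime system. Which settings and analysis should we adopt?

NADH is the wanted emitter, like photosystem I, and keratin supplies the underlying glow. It occupies the same band and pixels, and its 1.5 ns decay is absorbed neatly into the bound component of a biexponential fit. Whichever region holds more keratin will seem to bind more NADH.

Here it is excitation that must be scanned, and the overlap cannot be estimated by fitting, as it can in leaves. Keratin interference rises steeply from about 780 nm. Sweep 725–810 nm on colonies and fibroblasts, then choose one wavelength within 720–750 nm, collecting at 450–470 nm. Compare amplitude-weighted lifetimes, and see whether the regional difference changes after keratin 14 silencing, against a non-targeting control, before interpreting the amplitudes as free and bound NADH.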